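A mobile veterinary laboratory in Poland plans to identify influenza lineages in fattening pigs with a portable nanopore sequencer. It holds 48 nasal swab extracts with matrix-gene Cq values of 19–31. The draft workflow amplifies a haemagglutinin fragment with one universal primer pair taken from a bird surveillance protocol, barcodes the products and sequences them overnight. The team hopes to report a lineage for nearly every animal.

**1. Which step should change first?**
Replace the universal pair with pooled pairs, one per regional swine lineage, each closely matching recent sequences and spanning 180–230 bases across the cleavage site. Use each primer at 0.2 µM.

**2. Why not just sequence for longer?**
Bird-validated primers can miss most pig samples, including high-load ones. Extra reads cannot recover an amplicon that never formed.

**3. What recovery is realistic?**
Roughly three quarters may be typed, with losses mainly above Cq 30. Support for that estimate is slim, so test each lineage on this instrument first.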